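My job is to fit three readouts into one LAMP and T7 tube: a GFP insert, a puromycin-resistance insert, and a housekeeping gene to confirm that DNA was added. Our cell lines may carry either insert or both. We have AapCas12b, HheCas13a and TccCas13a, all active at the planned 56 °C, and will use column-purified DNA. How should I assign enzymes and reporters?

Heat tolerance would be most people's first question, but all three enzymes work at this temperature. The harder requirement is that only substrate preference will keep the channels apart. Preferences can overlap, and then one real target produces a second, phantom result.

If AapCas12b reads GFP, its ability to cut RNA reporters, including TccCas13a's mixed-base one, could make a GFP-only line appear to carry both inserts. This interference appears in some hands and not others, so I will begin by testing abundant synthetic GFP target alone in the intended mixture against a blank.

If the mixed-base channel stays dark, TccCas13a may report an insert. Otherwise it gets the housekeeping gene, with GFP itself accepted as proof of a valid sample. The resistance insert then goes to HheCas13a, whose poly(U) reporter AapCas12b spares, provided I can verify its one-pot signal. I will start with 80 nM of each complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter for an hour. Then I will run every target combination, lowering poly(U) if TccCas13a leaks into that channel.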